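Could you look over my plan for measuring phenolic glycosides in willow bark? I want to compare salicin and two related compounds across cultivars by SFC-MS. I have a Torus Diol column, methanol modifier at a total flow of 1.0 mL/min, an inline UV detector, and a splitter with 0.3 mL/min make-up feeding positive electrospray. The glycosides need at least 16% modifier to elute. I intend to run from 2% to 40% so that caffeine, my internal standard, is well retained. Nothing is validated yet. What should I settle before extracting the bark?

Change the start of your gradient to about 10% modifier. With your column and settings, caffeine gives erratic MS areas from a 2% start, with a relative standard deviation (RSD) of about 15%. This happens even with make-up flowing and retention times holding steady, probably because the spray pulses while the mobile phase is mostly CO2. Every glycoside area will be divided by the caffeine area, so that scatter would blur the differences between your cultivars.

Your compounds need at least 16% modifier, which leaves room to start higher. The evidence that doing so steadies the standard without harming the separation is anecdotal, but the change costs almost nothing before validation and shortens the gradient. You can see whether it works as follows.

1. Prepare one vial containing caffeine and your three glycosides.
2. Inject it six times from a 2% start and six times from about 10%, equilibrating at each condition and recording both MS and UV.
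3. For caffeine and for salicin, which elutes later and absorbs UV, calculate the area RSD in each detector at each start. This is 100 times the standard deviation divided by the mean.
4. Look at where the scatter falls. If only caffeine's MS signal wanders, the trouble points to the MS end, since UV shows a consistent amount leaving the column.
5. Confirm that the higher start reduces that scatter and keeps your earliest glycosides apart. Check a spiked bark extract too, since behaviour in plant material isn't established.

If the UV areas also scatter, or the higher start makes no difference, examine the diluent, injection volume, points per peak and integration. If 2% proves precise on your instrument, you can keep it. Otherwise, once caffeine tightens up and the glycosides stay resolved, run all the cultivars from 10%.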